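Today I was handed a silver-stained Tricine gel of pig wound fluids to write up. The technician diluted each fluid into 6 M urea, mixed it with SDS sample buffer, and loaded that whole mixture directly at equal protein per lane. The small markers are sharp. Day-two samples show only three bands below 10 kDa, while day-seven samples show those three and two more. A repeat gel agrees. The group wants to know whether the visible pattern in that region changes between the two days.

These samples went straight into the wells without passing through a filter. That matters because a sparse wound fluid gel and a urea buffer would otherwise make me question recovery. When such fluid is ultrafiltered in urea alone, many peptides fail to reach the filtrate, probably because they remain with retained proteins or the membrane. I would then re-extract with 0.05% RapiGest or 0.1% trifluoroacetic acid before interpreting anything.

Here there was no membrane and no retained fraction. Everything in the loaded portion reached the gel in SDS, so there is no filtration loss to correct and no reason to re-extract.

I will read the gels in the ordinary way. I will estimate apparent sizes from the markers, check that loading and staining are even, and score each band across the samples on both gels. My write-up will say that the visible pattern does change, with two additional bands below 10 kDa on day seven. As with any stained gel, that statement concerns species detectable at this loading, and it leaves their identities open.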